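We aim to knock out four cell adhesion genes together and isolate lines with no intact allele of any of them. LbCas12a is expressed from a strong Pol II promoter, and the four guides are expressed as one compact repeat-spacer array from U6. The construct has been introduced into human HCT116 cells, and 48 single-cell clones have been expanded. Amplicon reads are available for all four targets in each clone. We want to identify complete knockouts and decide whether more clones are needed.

Design assessment. Compact arrays can give poor multiplex knockout rates in stably transformed rice, where the preferred design combines a dedicated Pol II cassette with hammerhead and HDV ribozymes around each crRNA. Our clones are human cells, in which compact Cas12a arrays work. We will therefore keep the construct and analyze the clones as usual.

Genotyping. Reads will be aligned to the parental amplicons, and each target will be classified as wild type, monoallelic, biallelic or mixed. Mixed clones of interest will be recloned. We will record frameshifts separately, since in-frame changes may preserve function.

Primary outcome. We will report the observed fraction f of clones biallelic at all four targets, with a binomial confidence interval, and confirm protein loss in candidates.

Further sampling. If another clone is needed and f lies between zero and one, we will screen at least ln(0.05)/ln(1-f) more for a 95% chance of finding it.

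Routine check. Array performance varies between labs, so we will inspect editing at each target and replace any consistently weak spacer.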